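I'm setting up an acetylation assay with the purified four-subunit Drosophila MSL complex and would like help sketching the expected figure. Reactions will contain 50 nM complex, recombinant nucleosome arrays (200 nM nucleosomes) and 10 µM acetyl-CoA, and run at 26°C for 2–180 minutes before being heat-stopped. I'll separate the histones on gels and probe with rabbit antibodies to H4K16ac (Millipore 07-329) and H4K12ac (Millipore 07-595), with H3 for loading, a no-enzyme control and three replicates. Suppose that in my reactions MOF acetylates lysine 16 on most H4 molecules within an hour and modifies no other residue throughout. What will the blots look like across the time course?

At 200 nM nucleosomes there is 400 nM H4, so complete K16 acetylation requires about eight turnovers per complex and consumes only 4% of the acetyl-CoA. The cofactor will not run out, and the curve should flatten mainly as unmodified K16 is used up. Heat-stopping leaves acetyl-lysine intact, and recombinant histones should start without it.

The main question is whether the K12ac antibody could recognise the abundant K16ac and produce a false rising band. The sites are only four residues apart, but their surroundings differ: K12 lies in GLG-K-GGA, whereas K16 lies in GGA-K-RHR. The more natural cross-reactants are the glycine-flanked K5 and K8, and the tendency of some H4 antibodies to favour multiply acetylated tails requires additional marks. Neither applies when only K16 is modified. A convincing false band would need binding to K16ac at perhaps a tenth of the intended strength, as a rough guide. Weak binding might show on a long exposure, but that much is unlikely.

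Chemical acetylation by acetyl-CoA is another possible source of signal. At 10 µM, 26°C and near-neutral pH, it should be negligible over three hours, and the no-enzyme lane would reveal it.

The figure should therefore show a K16ac band at about 11 kDa that is faint at 2 minutes, strengthens over 5–30 minutes, approaches a plateau around 60 minutes and is similar or slightly stronger at 180 minutes. The K12ac row should remain blank or at background throughout. H3, at about 15 kDa, should be even across all lanes, and the no-enzyme control should be negative for both acetyl marks. A lane of H4 known to carry K12ac would show that the blank row comes from a working antibody.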